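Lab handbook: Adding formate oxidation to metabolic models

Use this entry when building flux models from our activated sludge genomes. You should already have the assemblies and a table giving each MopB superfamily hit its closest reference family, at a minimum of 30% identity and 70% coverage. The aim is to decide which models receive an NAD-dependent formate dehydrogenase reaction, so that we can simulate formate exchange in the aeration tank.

1. Treat all formate dehydrogenase labels as provisional. Complex I's NuoG can receive them even when NuoG references are included, creating false formate consumers.
2. Align every candidate with characterized enzymes and NuoG, whatever its score, because scores barely register a lost ligand.
3. Find the metal-binding position using a solved structure, since both families have iron-sulfur cysteines elsewhere.
4. Require cysteine or selenocysteine there, as catalysis needs it. Reject clear absences and flag ambiguous sequences.
5. Add the reaction only for retained genes, and record it as putative, because the ligand proves neither substrate nor direction.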